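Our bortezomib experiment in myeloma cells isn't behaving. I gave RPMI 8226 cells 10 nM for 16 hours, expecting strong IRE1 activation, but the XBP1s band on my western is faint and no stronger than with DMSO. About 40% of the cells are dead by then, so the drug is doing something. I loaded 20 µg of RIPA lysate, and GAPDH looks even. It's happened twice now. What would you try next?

Sixteen hours is probably too late, since dying cells lose XBP1s expression. Harvest at 2, 4, 6 and 8 hours, alongside a positive control of 300 nM thapsigargin for four hours. Split each sample between the western and XBP1 splicing RT-PCR.

If thapsigargin gives splicing but little protein, fix detection. Lyse in hot SDS buffer and sonicate to recover nuclear protein, load 40 µg, and look near 55 kDa with an XBP1s-specific antibody.

If bortezomib alone gives splicing without protein, suspect translational arrest and check phospho-eIF2α.

If it gives neither while thapsigargin works, believe the result. Proteasome inhibitors can induce little splicing, or even suppress it, in myeloma cells. ATF4 and CHOP would then be better stress readouts.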